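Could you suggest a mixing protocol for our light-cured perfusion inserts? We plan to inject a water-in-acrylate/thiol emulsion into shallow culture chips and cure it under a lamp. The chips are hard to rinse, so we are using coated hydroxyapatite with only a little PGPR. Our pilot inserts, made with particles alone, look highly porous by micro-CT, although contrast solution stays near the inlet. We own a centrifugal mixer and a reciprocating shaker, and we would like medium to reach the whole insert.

Scans like yours arise when each water droplet leaves a cavity but the polymer films between droplets survive curing. The insert is then mostly void, yet tracer has no route through it. PGPR can open those films, though at a low dose much depends on when you add it. Combined with the particles initially, it can spoil the emulsion, and introduced after all the water, it may open very little.

Use your centrifugal mixer to disperse 8.5 wt% particles and the photoinitiator in the monomers. Then switch to the shaker on a slow setting, as spinning may not emulsify this blend. Measure out 1% w/v calcium chloride to about 68% of total volume and shake in two of three portions. Now add PGPR at 2.5 wt% of monomer, prediluted with an equal mass of your formulation's thiol. Shake in the last portion, fill the chips, and cure.

This sequence comes from redox curing, and experience elsewhere is inconsistent, so test it beside PGPR-first and PGPR-last chips at identical doses. Repeat the tracer scan, confirm windows by electron microscopy, and check cell survival on unrinsed inserts.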